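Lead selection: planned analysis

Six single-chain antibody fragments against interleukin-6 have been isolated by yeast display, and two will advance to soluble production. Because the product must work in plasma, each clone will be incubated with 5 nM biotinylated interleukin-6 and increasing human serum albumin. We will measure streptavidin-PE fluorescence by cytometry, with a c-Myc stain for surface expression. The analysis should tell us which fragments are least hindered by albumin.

The natural first choice is to subtract a non-binding clone and rank the fragments by the fraction of their albumin-free signal that remains. That assumes an unhindered fragment gives a level curve. However, near-physiological albumin can raise the signal of target binders while leaving non-binders unchanged. A fragment that keeps all its signal could thus be partly inhibited. The evidence is narrow and comes from staphylococcal display, so we will measure the baseline in yeast.

1. We will prepare a reference strain displaying an unrelated interleukin-6 binder with no albumin affinity, preferably from another scaffold. This is the essential control, and it will be run at every albumin concentration.

2. All strains will be tested at 0, 20, 100, 300, 450 and 600 µM albumin with target held constant. We will include a non-binding parental framework and an irrelevant fragment, and verify that the display tag does not bind albumin.

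3. Controls will be read first. Rising negatives will point to nonspecific staining. Flat negatives with a rise in both reference and candidates will indicate an assay effect.

4. We will define S as background-subtracted PE divided by the c-Myc signal, R as S with albumin divided by S without it, and Q as R(candidate)/R(reference).

5. Fragments with Q near one will be preferred over those whose Q declines. Because this unvalidated correction assumes equal proportional enhancement, we will match target occupancy where possible and confirm the choice with a second reference.

6. Declines will be compared with the model for mutually exclusive binding, occupancy = T/[T + Kt(1 + A/Ka)]. T and A are free target and albumin concentrations, and Kt and Ka are their dissociation constants.

7. A shared increase will be recorded as retained binding. Any claim of altered affinity will require target titrations with separately fitted plateaus, or independent kinetics.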